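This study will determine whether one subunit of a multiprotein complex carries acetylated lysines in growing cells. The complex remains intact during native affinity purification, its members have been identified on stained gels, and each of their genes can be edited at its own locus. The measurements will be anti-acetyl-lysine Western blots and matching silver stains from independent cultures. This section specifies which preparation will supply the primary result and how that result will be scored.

The usual first choice would be to fuse a tag to the subunit of interest and purify it directly. We will not rely on that design, because a terminal tag, possibly even a small epitope, can reduce acetylation enough to give a false negative while growth and assembly look normal.

The primary preparation will contain the untagged target, captured through a tagged partner that recovers it efficiently and migrates elsewhere. Washes will preserve the complex. Each eluate will supply a silver stain and blots with two independent acetyl-lysine antibodies, and mass spectrometry will verify the target band.

The outcome will be the acetyl signal at that band divided by the amount of target recovered. Absence of signal on the bait will be scored as inconclusive.

Evidence for suppression comes from a single protein, and many others may be unaffected. A tagged version of our target will therefore be admitted to later analyses if its normalized signal matches that of the untagged form on the same blot.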